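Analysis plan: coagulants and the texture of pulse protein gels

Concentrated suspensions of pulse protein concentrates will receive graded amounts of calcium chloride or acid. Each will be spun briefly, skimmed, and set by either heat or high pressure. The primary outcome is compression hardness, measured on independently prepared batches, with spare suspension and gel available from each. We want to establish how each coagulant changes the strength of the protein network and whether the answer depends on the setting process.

Hardness will be interpreted only alongside small-strain modulus and cut cross-sections. Coagulants can weakly gel a suspension before processing, so that it keeps its air through a brief spin. Heat merges the bubbles into voids, while pressure shrinks them. This tends to soften heated gels containing coagulant in every batch, so replication will not remove the bias.

1. Before setting, we will measure the storage modulus G′ and loss modulus G″. A ratio G″/G′ below one will flag possible air retention, even if G′ is only tens of pascals.
2. For set gels, we will locate the linear range by strain sweep and compare G′ at 1 rad/s on a roughened plate. Voids generally affect this modulus less than they affect fracture.
3. Matching cores will be compressed twice to obtain hardness and cohesiveness, the second force area divided by the first.
4. Cut faces from every treatment will be photographed. Electron micrographs sample too little area to substitute.
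5. Rising G′ and hardness will support reinforcement. Falling hardness and cohesiveness with steady G′ and larger voids will point to defects. A fall in both G′ and hardness without visible voids will make a weaker network plausible.
6. Where voids differ, we will degas fresh suspension first, remix gently after any centrifugation, and gently add the coagulant. This control is unvalidated, so we will confirm that voids decrease before asking whether hardness recovers.

Because calcium chloride lowers pH, we will record pH after addition and include pH-matched controls. We will also weigh liquid expelled during setting. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which may add firmness.

The link between voids and softness rests on visual evidence, so our report will retain coarse protein aggregation as a possible contributor.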